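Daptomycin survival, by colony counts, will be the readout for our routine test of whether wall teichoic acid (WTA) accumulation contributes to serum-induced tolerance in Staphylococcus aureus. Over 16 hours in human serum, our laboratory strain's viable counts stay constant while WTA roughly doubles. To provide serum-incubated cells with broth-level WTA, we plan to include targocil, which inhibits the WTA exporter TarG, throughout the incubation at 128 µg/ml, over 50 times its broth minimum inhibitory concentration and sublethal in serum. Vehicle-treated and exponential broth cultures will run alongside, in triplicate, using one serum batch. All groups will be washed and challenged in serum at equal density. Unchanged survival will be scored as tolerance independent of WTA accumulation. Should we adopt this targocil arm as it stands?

The arm needs to deliver cells with broth-level wall WTA that have otherwise adapted to serum normally. Killing or growth during incubation could distort the comparison, but counts are constant, the dose is sublethal and challenge densities are matched. Washing should limit drug carryover, and a single serum batch removes variation between batches.

Exposure is less certain. Serum proteins may bind targocil, and survival of non-growing cells says little about whether TarG is inhibited. A large multiple of the broth inhibitory concentration therefore does not establish that accumulation stops.

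Suppose, though, that inhibition is complete. WTA is assembled on undecaprenyl phosphate at the inner face of the membrane, exported by TarGH and transferred to peptidoglycan, after which the carrier is recycled. Blocking export leaves synthesis free to start, so polymer is stranded inside on its carrier. These cells are making enough WTA to double their content, so that drain could be substantial even without division.

The same carrier supplies peptidoglycan synthesis. Targocil is therefore expected to restrict any wall thickening in serum, which could itself be protective, and to deplete lipid II, which daptomycin engages together with phosphatidylglycerol. Stalled export can also suppress autolysis. Washing out the inhibitor would not immediately undo 16 hours of these changes.

Survival could consequently fall because less peptidoglycan was laid down, or stay unchanged because lost WTA protection was offset by reduced susceptibility to killing. The latter would be scored as WTA independence, and neither the vehicle nor the broth control would expose the error. Even confirming broth-level wall WTA would leave this ambiguity.

Inhibiting TarO, the first step, avoids the trap because the carrier is never committed to WTA. Existing polymer should largely remain in these non-dividing cells, giving approximately the intended starting level.

I would not adopt the targocil arm. Replace it with a TarO inhibitor such as tarocin A1, and confirm at 16 hours that wall-bound WTA remains near broth level while peptidoglycan content matches the vehicle group before interpreting survival.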